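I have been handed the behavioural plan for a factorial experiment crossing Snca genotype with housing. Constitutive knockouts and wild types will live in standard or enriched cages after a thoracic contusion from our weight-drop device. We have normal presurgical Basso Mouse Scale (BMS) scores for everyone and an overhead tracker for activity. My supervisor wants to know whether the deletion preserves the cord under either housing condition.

Ordinarily I would compare untreated curves, but that treats poor walking as lost tissue. These knockouts can sit some two points below controls while having more surviving axons. Contusion probably makes stepping depend on dopamine drive they cannot adequately supply. My tracker could show normal activity throughout, and shams cannot display a weakness that requires injury.

I am tempted to ban dopaminergic drugs to keep things clean. Yet a direct D1/D5 agonist bypasses release, which is exactly the test I need.

1. I will collect drug-free BMS at baseline, on days 1 and 3, and weekly from day 7. Only these values enter the recovery curve.
2. Since our injury model differs from the usual force-controlled contusion, I will pilot SKF-81297 across 0.1 to 2 mg/kg, with 1 mg/kg intraperitoneally as my working dose.
3. Within each genotype and housing condition, I will randomize mice to drug or vehicle, covering retesting and lasting drug effects.
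4. On days 7 and 14, I will inject after scoring, and the same blinded raters will score again at 15 minutes. They will flag plantar stepping, a BMS of at least 4.
5. I will track movement time for 10 minutes with and without drug.
6. I will subtract each pre-injection score from its post-injection partner and test the genotype-by-treatment interaction, accounting for housing.
7. I will count axons and neurons out to about 600 µm from the epicentre, by sex, since white matter area can miss differences.

A passing improvement restricted to knockouts, with activity unchanged, would point to intact circuits short of drive. Matching improvements would suggest nonspecific facilitation. Without improvement, I could not distinguish damage, underdosing and other transmitter deficits.

This rests on sparse evidence, so I want low-scoring wild types too, to check whether room for improvement explains the response. Even a clear rescue would not prove dopamine deficiency.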